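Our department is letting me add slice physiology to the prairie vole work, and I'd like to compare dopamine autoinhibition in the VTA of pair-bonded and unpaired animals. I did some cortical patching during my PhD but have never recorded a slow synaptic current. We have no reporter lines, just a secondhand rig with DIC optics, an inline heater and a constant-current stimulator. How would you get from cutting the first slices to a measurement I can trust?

I'd compare quinpirole-evoked D2 currents first, then add synaptic responses, which vary more with electrode placement.

- Practice on spare voles, using 220 µm horizontal slices at 33 °C. Hold at −60 mV with a potassium internal containing ATP, GTP and biocytin.
- Confirm cells by TH staining, since electrical signatures are unreliable in VTA and selecting quinpirole responders biases your result.
- Apply 100 nM then 10 µM quinpirole, reversing with sulpiride, using one cell per slice.
- For synaptic currents, block glutamate and GABA receptors, including GABA-B, and give five pulses at 40 Hz each minute, 100 µm away. Expect a sulpiride-sensitive outward current lasting a second or two.

Verify partner preference, match sex and recording location, record blind, and count animals as your replicates.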